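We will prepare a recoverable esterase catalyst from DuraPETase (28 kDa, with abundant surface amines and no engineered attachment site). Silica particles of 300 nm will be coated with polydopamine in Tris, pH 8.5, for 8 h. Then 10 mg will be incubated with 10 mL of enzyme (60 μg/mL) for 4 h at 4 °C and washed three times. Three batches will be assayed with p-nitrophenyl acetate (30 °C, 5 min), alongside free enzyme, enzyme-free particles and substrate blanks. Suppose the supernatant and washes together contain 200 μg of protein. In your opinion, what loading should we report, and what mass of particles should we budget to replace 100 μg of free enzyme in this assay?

I start with the balance: 600 μg offered minus 200 μg recovered leaves 400 μg on 10 mg, or 40 μg/mg. Can the surface hold that? Smooth 300 nm silica provides roughly 10 m²/g, so this is about 4 mg/m², against roughly 2 to 3 mg/m² for a monolayer of a 4 nm protein. Polydopamine roughness could cover that gap, so the figure is plausible, but it implies a crowded surface, perhaps with some stacking.

That matters because 2.5 mg of particles replaces 100 μg of free enzyme only if every bound molecule stays fully active. Amine coupling and adsorption give mixed orientations, leaving some clefts facing the coating or a neighbour, and multipoint contact can distort others. A small substrate reaches partly hidden sites, but at this packing a loss of a third to two thirds would be unsurprising.

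Could diffusion also limit the rate? Each particle carries roughly 25,000 enzymes, consuming at most a few million substrate molecules per second at a generous 100 turnovers each. Diffusion from 1 mM substrate can supply nearly a billion, so I dismiss that for dispersed particles.

I would report an apparent loading of 40 μg/mg, determined by difference, and provisionally budget about 5 mg of particles, with a rough range of 4 to 8 mg. The final figure needs the planned assay: divide 2.5 mg by the ratio of bound to free specific activity, using blank-corrected rates at dilutions that stay linear for the full five minutes.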